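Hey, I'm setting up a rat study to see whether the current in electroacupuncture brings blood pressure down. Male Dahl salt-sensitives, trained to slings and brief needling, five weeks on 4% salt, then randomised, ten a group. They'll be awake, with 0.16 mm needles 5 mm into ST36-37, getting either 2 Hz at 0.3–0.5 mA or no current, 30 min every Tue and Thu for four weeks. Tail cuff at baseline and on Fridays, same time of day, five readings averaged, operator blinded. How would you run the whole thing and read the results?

I start by asking what separates the groups besides current. Both get salt, slings, handling and needles at the same depth, so those effects should cancel. Any effect of needling alone belongs in the control, since the question is what current adds.

I do wonder whether stimulation could change the measurement itself. Tail cuffs depend on tail blood flow, and twitching or arousal could alter that in the stimulated group alone. This would matter for readings taken straight after treatment, but Friday's come about a day later, when those effects should have passed. A lasting reduction in sympathetic tone that lowers pressure would be part of the real effect.

Could the current teach rats to dread restraint, so that stress no longer cancels? It would have to be unpleasant enough to carry over into cuff sessions. At 0.3 to 0.5 mA in trained animals, I think that is unlikely, and it would tend to raise pressure and hide a benefit. I would simply note struggling or vocalisation.

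So I'd run it as planned. I'd accustom the rats to the cuff as well, take baseline after the five salt weeks, randomise with pressures balanced and keep everyone on 4% salt. Both groups would have leads attached for all eight sessions, with current set within your range to give a slight twitch without distress. On Fridays I'd use identical warming and settling times and treat each rat's five-reading mean as one value.

I'd compare week-four systolic pressure between groups, adjusted for baseline, using earlier weeks for the time course. Controls may keep climbing, so a smaller rise counts as a benefit. Lower pressure in stimulated rats would show that current adds an effect beyond needling, present a day after treatment. Similar pressures would argue against a large lasting effect, while leaving a small or brief one possible.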